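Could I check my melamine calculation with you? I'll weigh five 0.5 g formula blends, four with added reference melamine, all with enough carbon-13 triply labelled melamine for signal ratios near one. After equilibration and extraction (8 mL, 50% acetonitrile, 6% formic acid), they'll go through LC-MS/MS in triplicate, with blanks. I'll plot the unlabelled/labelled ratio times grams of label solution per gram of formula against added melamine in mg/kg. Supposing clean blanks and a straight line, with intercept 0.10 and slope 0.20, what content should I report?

I read this as standard addition with an isotopic internal standard. Multiplying the signal ratio by grams of label solution per gram of formula removes the differing label doses. That leaves a quantity proportional to native plus added melamine, with the label concentration and relative response contained in a constant shared by the slope and intercept.

I wonder whether matrix or instrument effects could differ between blends and fail to cancel. To matter, they would have to alter the unlabelled/labelled ratio itself. Every blend contains the same formula, carbon-13 melamine coelutes with ordinary melamine, and the ratios are all near one, so suppression and detector nonlinearity should affect both forms almost equally. Any remaining constant response factor cancels on division.

I also ask whether native melamine could extract differently from the additions. A 10% error would need about a tenth of it to remain inaccessible to the label. That is unlikely after equilibration and a strongly acidic extraction, which also helps release melamine bound to cyanuric acid.

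I would therefore report 0.10 divided by 0.20, or 0.50 mg/kg of formula as weighed. No further dilution or recovery correction is needed.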